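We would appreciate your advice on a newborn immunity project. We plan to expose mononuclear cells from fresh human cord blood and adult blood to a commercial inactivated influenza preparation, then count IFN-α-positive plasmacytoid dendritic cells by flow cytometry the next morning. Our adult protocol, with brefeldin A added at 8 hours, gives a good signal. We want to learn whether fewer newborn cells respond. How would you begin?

Begin by finding when each group makes IFN-α. A sustained adult response could tolerate your late block, while a brief newborn response would be secreted beforehand and look absent. Mangabey cells respond that briefly to SIV, though cord cells may not.

Process both sources immediately. From each sample, compare brefeldin A (10 µg/mL) added 2, 4 and 8 hours after stimulation, harvesting at 18 hours. Track IFN-α mRNA without brefeldin A at all four times. Adopt one block time that captures the shorter response, and report magnitude and duration separately.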